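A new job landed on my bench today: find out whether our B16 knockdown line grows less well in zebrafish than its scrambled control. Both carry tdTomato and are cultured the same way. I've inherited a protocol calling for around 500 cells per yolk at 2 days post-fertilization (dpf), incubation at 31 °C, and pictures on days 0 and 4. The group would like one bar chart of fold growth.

I should run a pilot with daily pictures, in both yolk and perivitelline space, before committing to day 4. That day is 6 dpf, just after B16 tends to crash. Ordinary cultures should gain around 70% by day 3, and tumor-repopulating cells around 150%, before the sudden loss. My two bars could therefore match even if the lines had grown quite differently.

That pattern comes from one model, and labs disagree. Our yolk grafts might stay level or fade from the outset while the same cells expand at the second site, so I'll check with temperature held constant.

For burden, B, I'll multiply area by mean intensity, total it across deposits, and validate it against known cell numbers. If controls peak, that day gets fixed for the real experiment, and the group gets two charts: B(peak)/B(0) for growth and B(final)/B(peak) for persistence. If they don't, I'll chart B(final)/B(0).

A crash would also mean adding vehicle and tolerated-dose dexamethasone arms. The steroid blocks the B16 loss, though that only suggests an immune cause.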